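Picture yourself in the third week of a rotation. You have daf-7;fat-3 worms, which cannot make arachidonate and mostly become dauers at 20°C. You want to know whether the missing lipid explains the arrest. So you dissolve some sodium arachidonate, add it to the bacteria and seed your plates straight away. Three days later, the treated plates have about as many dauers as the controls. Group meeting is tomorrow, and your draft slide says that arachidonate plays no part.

Counts like these can arise when a relevant lipid is fed in an ineffective form. Added at seeding, free arachidonic acid can fail where its methyl ester rescues, perhaps because the ester enters more easily. Your salt becomes that same acid in buffer, so it probably shares the weakness, though you would need to compare them to know. Hold the slide and repeat with methyl arachidonate. Mix 5 µL of 100 mM stock into the bacteria for each 10 mL plate, giving 50 µM, and run matched solvent controls.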